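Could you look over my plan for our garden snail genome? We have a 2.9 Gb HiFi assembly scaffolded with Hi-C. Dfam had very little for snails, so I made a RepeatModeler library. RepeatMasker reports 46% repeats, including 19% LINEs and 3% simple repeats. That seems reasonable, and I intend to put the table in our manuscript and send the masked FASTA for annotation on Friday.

Run standalone Tandem Repeats Finder before releasing either file. Your tools target interspersed elements and short tandem units, so they can overlook most satellite sequence while giving a believable total.

Hardmask interspersed repeats in a copy, then search it using `2 7 7 80 10 50 500 -d -h -l 10`. Merge the hits with your RepeatMasker intervals. Report the merged length divided by assembly length, and softmask those same intervals in the original FASTA. Also run HiTE and give LINEs as a range, since similar interspersed totals can conceal different classifications.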